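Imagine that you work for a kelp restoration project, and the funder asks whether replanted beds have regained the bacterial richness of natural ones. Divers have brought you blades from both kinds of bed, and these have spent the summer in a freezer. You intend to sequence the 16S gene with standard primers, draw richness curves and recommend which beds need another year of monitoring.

A rushed answer could call a bed impoverished when you had merely sequenced too few of its bacteria. Why? Chloroplasts have 16S genes too. A swab feels gentle, yet it breaks the kelp's outer cells and collects their contents. A bead-beating soil kit can worsen the carryover.

So take the bacteria off whole, which works even after freezing. Give your blade pieces two hours at 25 °C and 180 rpm in sterile phosphate-buffered saline with 1% BFR Peroxyvir, whose detergents and enzymes loosen biofilm. Now spin twice. Fifteen minutes at 300 × g drops the algal scraps. Move the liquid to a fresh tube, and ten minutes at 10,000 × g and 4 °C drops the bacteria.

Which kit gets that pellet? Kelp is full of alginate, which inhibits PCR, so a trace of clean DNA serves you better than plenty of dirty DNA. Try QIAamp Fast DNA Stool, and run blanks. Few seaweeds have been examined this way, so check amplification and chloroplast share on triplicates before drawing any curves.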